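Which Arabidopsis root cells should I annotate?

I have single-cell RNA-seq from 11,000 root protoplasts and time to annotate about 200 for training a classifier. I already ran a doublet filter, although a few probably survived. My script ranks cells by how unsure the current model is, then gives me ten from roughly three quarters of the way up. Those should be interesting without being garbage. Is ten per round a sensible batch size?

Ten is fine, but take them from the very top. A band near the 75th percentile sounds like a safe middle course, yet on filtered data you should expect it to lose even to a random draw. Random draws cover the whole population and put a quarter of your labels in the most uncertain quartile. Your band is narrow and never reaches the extreme cases. That is a plausible reason for the failure, although it remains unproven.

Fit a random forest to your current labels using about 20 principal components. From each remaining cell's predicted probabilities, calculate entropy as −Σ p log₂ p. Annotate the ten largest, retrain, and continue. If a selected cell looks like two stuck together, discard that particular cell and take the next.

This advice assumes reliable labels and few surviving doublets. If you want a gentler setting, even the 95th percentile, test it first on an annotated root dataset. Compare it with top-ranked and random selection at equal budgets, scoring held-out balanced accuracy across about ten splits.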